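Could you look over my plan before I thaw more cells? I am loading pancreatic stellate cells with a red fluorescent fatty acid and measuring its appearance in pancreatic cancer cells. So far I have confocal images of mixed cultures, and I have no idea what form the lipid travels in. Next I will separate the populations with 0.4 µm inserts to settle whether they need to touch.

Your carrier is unknown, yet those pores select by size. Large vesicles or droplets could stay upstairs and mimic contact dependence.

Run unfiltered conditioned medium too, matching cell ratios. Collect dye-free medium after 24 hours on washed, labeled donors and spin for five minutes at 300 × g. Retain floating lipid, verify that it is cell-free, and apply it fresh. Image at 6 and 24 hours against a last-wash control.

Uptake by either route means touching is unnecessary. Uptake from medium alone only suggests large carriers, so isolate and image them before claiming that.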